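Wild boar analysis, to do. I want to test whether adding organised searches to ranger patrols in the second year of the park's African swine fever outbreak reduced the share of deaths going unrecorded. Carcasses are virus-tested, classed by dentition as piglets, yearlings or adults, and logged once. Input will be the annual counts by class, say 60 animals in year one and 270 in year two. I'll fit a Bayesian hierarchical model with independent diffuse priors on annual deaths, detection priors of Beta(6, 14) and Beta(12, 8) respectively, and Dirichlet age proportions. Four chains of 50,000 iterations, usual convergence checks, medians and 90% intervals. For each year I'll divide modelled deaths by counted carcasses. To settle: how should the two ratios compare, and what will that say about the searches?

I first ask what lets models like this estimate animals nobody saw. They were developed for marked animals, repeated surveys or successive removals from a closed population, where recaptures or declining catches reveal detection probability. Here each carcass is logged once and pooled by year, so the counts constrain only deaths multiplied by detection. Finding 270 fits 450 deaths at 60% detection or 900 at 30%, and mortality can easily change severalfold during an outbreak.

Could the age classes separate those possibilities? With their proportions also unknown, they merely divide up the total. The Dirichlet prior should matter little, while the detection priors will set the ratios. Their means are 0.30 and 0.60, implying roughly 3.3 and 1.7 deaths per carcass. The form of the diffuse prior shifts this somewhat, with a flat one taking the first median to about 3.9. The chains can converge perfectly well on that answer.

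I therefore expect a ratio of roughly 3.5 to 4 in year one and 1.7 in year two, and this will say nothing about the searches, because the improvement was assumed in the priors. Swapping those priors should reverse it, and making them identical should erase it. To test the searches, I would need direct information on detection, such as independent overlapping searches, recovery of collared boar that died, or placed carcasses sought under each regime. Records of who found each carcass would help describe the searches' contribution, although rangers might eventually have found some of those anyway.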